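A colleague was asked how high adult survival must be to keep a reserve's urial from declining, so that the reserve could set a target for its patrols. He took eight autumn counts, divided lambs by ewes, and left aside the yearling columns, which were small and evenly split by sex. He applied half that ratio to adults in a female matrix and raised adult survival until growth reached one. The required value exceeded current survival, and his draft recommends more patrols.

Wild sheep counts often place yearlings of both sexes among the ewes, and the proportion is unknown and differs between surveys. An even split among recognized yearlings does not exclude this. His ratio may therefore supply too few lambs, forcing the survival target upward to compensate.

He should make two changes together. The first is to recalculate each autumn's ratio as R = lambs / (ewes + yearlings of every category). The second is to generate female lambs as 0.5 × R × (adult females + twice the yearling females). Pooling alone would worsen the shortage. A herd of 60 ewes, six yearlings per sex and 18 lambs has R = 0.25, which returns 18 only when multiplied by all 72.

For lamb, yearling and adult survivals SL, SY and SA, his recruitment entries become R × SL, 0.5 × R × SY and 0.5 × R × SA, with R from the destination year. The first represents future yearlings and an assumed equal number of males, none breeding.

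He should then solve for SA again. Small yearling counts are only suggestive, so he should also check them against previous lambs times survival before describing the bias.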